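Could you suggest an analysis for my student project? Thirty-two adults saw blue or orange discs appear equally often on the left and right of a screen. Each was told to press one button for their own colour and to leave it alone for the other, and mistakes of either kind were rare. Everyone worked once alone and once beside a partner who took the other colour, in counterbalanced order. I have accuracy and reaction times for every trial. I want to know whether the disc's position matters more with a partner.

Your volunteers were told to let one colour pass, and their few mistakes show that they did. That makes the solo session a usable baseline. Such baselines can fail with animals taught only to choose between two responses, which may press on every trial. They then score 50% on compatible and incompatible trials alike, so the difference is zero by arithmetic. Your participants need no extra training, and you can analyse as usual.

Code a trial as compatible when the disc appears on the side assigned to its colour. Fit a binomial mixed model to accuracy, with compatibility, condition and their interaction as fixed effects and participant nested within pair as a random effect. Because errors are scarce, correct reaction times will probably be more sensitive, so fit the same predictors to those in a linear mixed model. The interaction answers your question.

Results vary between laboratories, so inspect your own solo estimate and its interval. Before calling any increase social, run a matched nonsocial control, since a neighbour also provides a spatial reference.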